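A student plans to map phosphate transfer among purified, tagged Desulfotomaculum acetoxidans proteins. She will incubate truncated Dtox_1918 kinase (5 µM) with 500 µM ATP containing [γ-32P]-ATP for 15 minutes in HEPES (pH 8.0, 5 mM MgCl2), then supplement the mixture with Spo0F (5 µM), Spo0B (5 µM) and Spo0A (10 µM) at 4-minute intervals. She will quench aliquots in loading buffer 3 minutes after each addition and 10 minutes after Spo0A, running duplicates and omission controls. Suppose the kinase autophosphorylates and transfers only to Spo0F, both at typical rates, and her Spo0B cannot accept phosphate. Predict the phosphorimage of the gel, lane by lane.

Let's put the clock on the board first. We add Spo0F at 15 minutes, Spo0B at 19 and Spo0A at 23, and we sample at 18, 22, 26 and 33 minutes. Only proteins carrying radioactive phosphate will appear.

We might worry that the kinase is poorly labelled at the start, or that its label drains away before the last additions. But we only need a detectable fraction labelled, and 15 minutes is ample at typical rates. We also never remove the ATP, which is in 100-fold excess over kinase. Even at a rough 0.1 to 1 turnover per minute throughout, we would use only about 15 to 165 µM of the 500 µM. The kinase therefore keeps reloading and replaces phosphate lost from Spo0F by hydrolysis. Timing can change the intensities, but it is unlikely to empty the lanes.

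Could phosphate bypass Spo0B and reach Spo0A anyway? We have specified that the kinase transfers only to Spo0F. Spo0F and Spo0A both carry phosphate on aspartate and need the intervening histidine of Spo0B for efficient transfer, and Spo0A does not appreciably label itself from ATP.

Now we can draw the gel, assuming the samples are left unboiled to preserve these labile linkages. A kinase-only lane shows one band. After Spo0F addition, we see a Spo0F band and a kinase band that is probably weaker, perhaps very faint. After Spo0B addition, we see the same pattern with nothing at the Spo0B position. At both 3 and 10 minutes after Spo0A addition, Spo0F remains labelled, with no Spo0B or Spo0A band and no chase of label out of Spo0F. Omitting kinase gives no protein bands, omitting Spo0F leaves only a strong kinase band, and omitting Spo0B or Spo0A looks like the complete reaction. Any free ATP or phosphate left on the gel runs near the front.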